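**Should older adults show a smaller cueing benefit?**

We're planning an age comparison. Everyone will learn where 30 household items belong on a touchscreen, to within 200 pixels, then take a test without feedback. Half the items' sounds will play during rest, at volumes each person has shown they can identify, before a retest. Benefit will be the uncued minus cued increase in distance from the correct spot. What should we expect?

**Accepted answer**

Hearing loss is the obvious worry, but your individual volume check deals with it. Notice, though, that people can pass training while holding quite different approximations of the answer. Those approximations persist, and are probably what gets reactivated. The further one lies from the truth, the less a sideways change alters its distance from the truth.

A 30-pixel sideways slip adds 10 pixels of error to an item that began 40 off, but only about 3 to one that began 140 off. Your score may understate stabilization in both groups, and more so in whichever starts less accurately. If that's the older group, you could see an apparent age deficit with equally effective cues. The true age difference can't be predicted from this.

Measure each retest placement's distance from that person's own pre-cue placement, and report accuracy too. First discard baseline errors more than two standard deviations above the individual's mean, and match cued and uncued items on baseline error. Pooling conditions, verify that this drift averages below retest error for most people in each group. If it does, compare uncued minus cued drift across ages; if not, stay with error.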